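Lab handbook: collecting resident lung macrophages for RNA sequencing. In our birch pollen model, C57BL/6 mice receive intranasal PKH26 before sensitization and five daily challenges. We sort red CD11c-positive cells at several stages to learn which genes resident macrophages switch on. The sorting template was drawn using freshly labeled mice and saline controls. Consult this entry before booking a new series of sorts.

Validate the template during pollen exposure. Dendritic cells can acquire dye transiently and contaminate the libraries, even when early, late and saline samples appear specific.

1. Sample the day after challenge one and near challenge five, since peak uptake is uncertain. Use three or four labeled mice per pollen and saline group, plus an undyed pollen mouse to establish background.

2. Distinguish macrophages from dendritic cells with CD64 and MerTK first, because both can express CD11c. Keep this panel throughout.

3. Tabulate labeled numbers and percentages for both macrophage compartments, dendritic cells, monocytes, eosinophils and neutrophils. The last three can remain negative despite transfer, and shifting population sizes make percentages alone misleading.

4. Measure initial alveolar and interstitial labeling separately. Both gates may be mostly positive after a successful dose. Include Siglec-F to limit alveolar carryover.

5. Proceed if non-macrophages remain near background during exposure. Otherwise, tighten dendritic cell exclusion and confirm that the findings hold, because red fluorescence alone cannot establish residency.

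Support for this precaution is limited to dust mite allergy, so measure its importance with pollen yourself.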